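It is tempting to read lost antithrombin binding as proof that a cell's heparan sulfate, a surface sugar chain, has lost all its 3-O-sulfate groups. Antithrombin, however, recognises only certain arrangements of them. After an enzyme knockout, binding can vanish while most of the groups remain, as mass spectrometry reveals. A weak signal from a selective probe may therefore mean only that its preferred form is scarce.

Consider a worked case.

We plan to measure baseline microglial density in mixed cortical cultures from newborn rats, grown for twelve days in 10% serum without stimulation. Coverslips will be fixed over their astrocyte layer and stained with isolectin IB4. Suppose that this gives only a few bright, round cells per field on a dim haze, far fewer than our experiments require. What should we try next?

Once more, scarcity is being judged with a single probe, which may be silent about much of a mixed population. IB4 stands where antithrombin stood, round microglia are the favoured arrangement, and ramified microglia are the unreported remainder. The cultures may already hold enough cells, in which case reseeding or adding growth factors would waste weeks.

Change the stain before changing the culture. In this preparation, IB4 can label round, activated microglia strongly while leaving ramified ones level with the haze, which probably comes from astrocytes. Lowering the threshold admits that haze too. Stain sister coverslips overnight with anti-Iba1, starting at 1:800, or with anti-CD11b at 1:50, and titrate until thin processes are distinct. If cells were being missed, this should reveal branched ones with little lectin signal. Take the total from the antibody in at least ten random fields, and use IB4 only for the round cells.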